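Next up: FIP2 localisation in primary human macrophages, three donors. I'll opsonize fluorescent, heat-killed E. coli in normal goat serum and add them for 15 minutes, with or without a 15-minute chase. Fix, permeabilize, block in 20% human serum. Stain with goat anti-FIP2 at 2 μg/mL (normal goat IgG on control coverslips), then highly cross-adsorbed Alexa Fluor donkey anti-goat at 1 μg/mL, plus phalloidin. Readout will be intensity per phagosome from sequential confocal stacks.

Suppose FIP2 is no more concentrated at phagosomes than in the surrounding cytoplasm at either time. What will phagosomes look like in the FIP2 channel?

It helps to follow what is on the bacteria by the time you stain them. One possibility is that the anti-FIP2 binds something bacterial or is captured by macrophage Fc receptors. At 2 μg/mL, after a block containing roughly 2 mg/mL human IgG, Fc capture should be small, and substantial bacterial binding is unlikely if the primary is affinity purified.

The larger problem comes from opsonization. Normal goat serum contains antibodies against E. coli, because goats are continually exposed to it, so your bacteria will enter the cells coated in goat IgG. Much of that coat should survive 15 to 30 minutes in a phagosome, and fixation will hold it there. After permeabilization, the donkey anti-goat will bind it just as it binds your primary. Cross-adsorption cannot help, because goat IgG is the intended target, and human serum will not mask it. A layer of IgG concentrated on a bacterium is likely to outshine the staining of a diffuse endogenous protein. Sequential acquisition won't remove it either, since the fluorescence really comes from your secondary.

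You should therefore expect bright rings or rod-shaped patches at phagosomes in the FIP2 channel at both times, even without any FIP2 enrichment. They may weaken during the chase as the IgG is degraded, which would mimic transient recruitment. The normal goat IgG coverslips should show much the same pattern, as should extracellular bacteria, and secondary alone on opsonized versus unopsonized bacteria would confirm the source. Your control should thus expose the artefact, but subtracting such a large, variable signal would be a poor way to measure FIP2. Opsonize in human serum instead, or use a directly labelled primary or a rabbit anti-FIP2 with a secondary adsorbed against goat IgG. Under your supposition, phagosome rims should then be no brighter than the surrounding cytoplasm.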